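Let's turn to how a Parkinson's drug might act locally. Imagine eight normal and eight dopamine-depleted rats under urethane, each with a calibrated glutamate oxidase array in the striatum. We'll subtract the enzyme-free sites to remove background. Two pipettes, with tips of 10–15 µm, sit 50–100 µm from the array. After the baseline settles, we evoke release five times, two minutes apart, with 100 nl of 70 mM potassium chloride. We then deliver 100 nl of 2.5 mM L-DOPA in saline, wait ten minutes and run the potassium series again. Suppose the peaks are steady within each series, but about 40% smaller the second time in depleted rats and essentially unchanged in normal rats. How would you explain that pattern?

The array detects peroxide generated from glutamate, so the first question is whether L-DOPA could alter the measurement itself. L-DOPA and dopamine both oxidize at platinum electrodes, and their products can foul the surface. However, direct oxidation current appears on enzyme-free sites too and is largely subtracted, while ten minutes allows much of the small bolus to disperse. Fouling would have to remove 40% of the sensitivity in depleted rats and almost none in normal rats given the same dose. A subtraction error from released dopamine would likewise need to be large, although matched sites should leave only a small residual. Neither is a likely explanation.

A second possibility is that repeated potassium exhausts release, or that the injections disturb the tissue, with depleted striatum being more vulnerable. Exhaustion should show as declining peaks within a series, and a ten-minute rest should favour recovery. Instead, the peaks are steady and step down across the drug interval. Normal rats also receive the same volumes without any change. A saline-only injection in depleted rats would test this directly, but the pattern already argues against simple rundown or dilution.

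There is a plausible biological basis for the selectivity. Even after dopamine terminals are lost, aromatic amino acid decarboxylase in surviving fibres, serotonergic terminals and other cells can convert L-DOPA to dopamine within minutes. In depleted striatum, that dopamine is cleared poorly and meets supersensitive receptors, including D2 receptors that restrain corticostriatal glutamate release. Normal striatum already has dopamine tone and efficient uptake, so extra precursor changes little.

The likeliest explanation is that local L-DOPA really does reduce potassium-evoked glutamate overflow in the depleted striatum, probably through conversion to dopamine and restored D2-mediated inhibition. That mechanism remains an inference, and blocking the effect with a decarboxylase inhibitor or a D2 antagonist would test it.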